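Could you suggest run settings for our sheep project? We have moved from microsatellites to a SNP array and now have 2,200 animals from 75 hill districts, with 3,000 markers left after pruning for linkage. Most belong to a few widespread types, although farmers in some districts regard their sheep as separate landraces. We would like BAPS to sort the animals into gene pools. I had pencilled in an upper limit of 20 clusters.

Budget for limits in the hundreds. Whatever instrument produced the genotypes, BAPS uses that limit in building its initial partition. Twenty starting groups can hide a small, subtly different landrace, and the search may fail to extract it every time.

First, cluster the districts as whole units, with ten runs at a limit of 30. Their best log marginal likelihood is your target. Because that solution also assigns every sheep, an animal-level result that scores lower on identical animals, SNPs and model is demonstrably not the best.

Next, cluster animals at limits of 100, 300, 500 and 800, several times each. Stop only when the target has been met or passed and further increases bring nothing. These settings are not established for arrays, so plot score against limit and extend the series if needed. Also seed a search with the district solution if your software accepts one.

Use the top scorer, compare its assignments with the district result, and report the limits and scores. Check pedigrees too, since one ram's offspring can form a cluster.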